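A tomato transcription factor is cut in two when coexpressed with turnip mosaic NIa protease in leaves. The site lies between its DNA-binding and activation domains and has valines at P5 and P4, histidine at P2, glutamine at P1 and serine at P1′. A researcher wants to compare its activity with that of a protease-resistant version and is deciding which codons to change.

The design follows from what produces a fragment.

1. The protease cuts where nearby side chains fit its pockets. It strongly prefers valine at P4 and a small residue at P1′, while occasionally accepting something other than glutamine at P1.
2. A valine at position n therefore suggests a possible cut after n + 3 whenever n + 4 is alanine, serine, glycine or threonine.
3. Here there are two valines. Four residues beyond the second is the normal P1′ serine. Four beyond the first is glutamine, a poor P1′.
4. Turning that glutamine into alanine spoils the original site but gives the first valine a suitable partner. Cleavage may then continue after histidine, yielding bands of apparently unchanged size.

So apply step 2 to the mutated sequence, covering cuts within two residues of the original. Because the upstream one fits, replace both histidine and glutamine with alanine, and scan again.

This mechanism is inferred from a single substrate. Check that fragments vanish by comparing doubly tagged wild-type, single and double mutants with active and inactive enzyme.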